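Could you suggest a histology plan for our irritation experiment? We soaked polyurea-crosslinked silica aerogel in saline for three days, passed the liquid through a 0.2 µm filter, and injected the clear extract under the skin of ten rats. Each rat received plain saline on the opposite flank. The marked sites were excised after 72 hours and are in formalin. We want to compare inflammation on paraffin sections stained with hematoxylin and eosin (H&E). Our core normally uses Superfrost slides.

Your core's normal slides will do. Slide choice becomes a concern when a section contains a slice of the solid aerogel. That slice readily lifts from Superfrost, silane or poly-L-lysine early in staining, and egg albumin-coated glass is then the best-supported way to keep it. Your animals received filtered extract, so there is no implant in these specimens to lift off. Handle them as ordinary skin.

1. Finish fixation for the same length of time in both groups. Gather any notes on redness or swelling at excision.
2. Trim through the center of each marked site, keeping the full thickness of skin and the subcutaneous layer where the liquid was delivered.
3. Process to paraffin and embed on edge, so that every layer appears in the section.
4. Cut at 5 µm onto Superfrost slides. Take a few levels from each block, because an injection reaction can be small and easily missed.
5. Dry the slides, then dewax, stain with H&E and coverslip as usual. Put extract and saline sites in the same run so that staining differences do not follow treatment.
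6. Check for folds, tears and missing subcutaneous tissue, and recut any inadequate sections.
7. Code the slides and have the reader grade inflammatory cells, edema, hemorrhage and necrosis on a scale agreed beforehand.
8. Compare each extract site with the saline site from the same animal. Treat the rat as the unit of analysis, and report the paired differences.

The needle and the injected volume can cause slight bleeding or separation of tissue, and the saline sites will show how much to allow for this. Your conclusion will apply to substances extracted under these conditions. The response to a solid implant would need its own experiment.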